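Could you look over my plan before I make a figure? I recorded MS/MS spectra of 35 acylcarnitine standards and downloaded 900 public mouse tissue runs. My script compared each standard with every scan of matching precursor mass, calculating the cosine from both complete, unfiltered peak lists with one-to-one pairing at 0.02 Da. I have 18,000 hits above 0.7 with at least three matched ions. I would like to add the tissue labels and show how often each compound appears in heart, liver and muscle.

Filtering on the reported cosine and counting by tissue can greatly overcount when the score comes from a fast indexed search such as FASST. Those tools compare simplified spectra, which probably hides peaks that contradict a match, so each hit has to be rescored against its original spectrum.

Your script already used the complete peak lists. Every unmatched peak entered the denominator and lowered the score, and rescoring would return the numbers you have. Go ahead with your plan.

Join the tissue labels to the 18,000 hits. Collapse repeated scans and runs so that each compound counts once per sample, divide by the number of samples searched for that tissue, and say in the legend that you counted samples. Check whether tissue differences track instrument type, since matching may favor instruments like yours.

Describe the matches as putative, because isomeric acylcarnitines can fragment alike, and do not read a missing match as absence. Confirm any compound central to your argument against its standard under identical conditions.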